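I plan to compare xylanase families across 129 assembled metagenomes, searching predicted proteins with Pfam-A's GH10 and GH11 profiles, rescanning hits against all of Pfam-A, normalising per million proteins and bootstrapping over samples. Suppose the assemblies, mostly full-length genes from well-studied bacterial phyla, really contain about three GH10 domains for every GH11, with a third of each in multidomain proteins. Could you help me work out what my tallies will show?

My first question is whether general-purpose Pfam profiles could miss these enzymes or put them in the wrong family. The profiles were built from curated alignments of known proteins, with cultured bacteria and fungi well represented. They rely on a query being reasonably close to that known diversity, containing most of the domain, and being distinguishable from neighbouring families. Mostly full-length genes from well-studied bacterial phyla meet the first two conditions well.

The third looks sound too. GH10 is a TIM barrel of roughly 300 residues and GH11 a jelly roll of roughly 190, so I can't see one being mistaken for the other. GH10 has relatives among other barrel-shaped hydrolases, but gathering thresholds and the rescan against all of Pfam-A should resolve weak cross-matches. To turn 3:1 into even 2:1, I would have to lose a third of the GH10 domains while keeping every GH11. My rough expectation for this material is a loss of a few per cent from each.

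Could the domain arrangements be more fragile? A protein with an unrecognised binding module, or a truncated end, would look like a single-domain enzyme. However, common xylanase partners such as CBM2, CBM6, CBM9, dockerins and esterases have Pfam models, and few genes here are fragments. That should trim the multidomain fraction only modestly, without affecting the catalytic domain counts.

So I expect the tallies to show about three GH10 domains per GH11, or roughly 75% and 25% of the combined total, with close to a third of each in multidomain proteins, perhaps slightly fewer. Normalising per million proteins leaves each sample's ratio unchanged, and the bootstrap interval should sit around three, with its width set by variation among samples. I would run the plan as written, using gathering thresholds and counting non-overlapping domains.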